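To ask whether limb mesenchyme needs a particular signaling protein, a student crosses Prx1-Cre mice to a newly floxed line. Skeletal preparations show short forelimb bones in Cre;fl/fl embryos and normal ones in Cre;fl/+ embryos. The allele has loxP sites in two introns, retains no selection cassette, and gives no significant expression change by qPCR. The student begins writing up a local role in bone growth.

**1. What else could produce these skeletons?**

The engineered allele might barely function anywhere, with the wild-type copy protecting the controls. Cassette removal leaves loxP sites that may interrupt intronic elements, and qPCR can count transcripts that yield no protein. Such near-null behavior is possible, although its prevalence is not established.

**2. Which animals would distinguish the explanations, and what should be measured?**

Cre-negative fl/fl embryos are decisive. Obtain them by mating heterozygotes without Cre, expecting one in four. Measure their bones beside stage-matched wild-type, Cre;fl/+ and Cre;fl/fl embryos. At an earlier stage, detect RNA and protein on consecutive limb sections with a specific antibody. RNA that persists without protein points to a faulty allele.

**3. How does each outcome change the write-up?**

When these embryos have ordinary bones and protein, the data support a role in the recombined lineage, which a reporter should define. When their bones are somewhat short, only the further shortening reflects deletion. When their bones are as short as the mutants', the student can report that bone growth needs the gene, but cannot say where it acts.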